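Acidification assays are meant to reveal how fast cells can make energy from sugar. Researchers block respiration, raise energy demand, and convert the acid released into a rate. But cells given no sugar still register some, probably through overestimated acidification or an unidentified acid source. Any readout that answers to several processes can exaggerate the one on its label.

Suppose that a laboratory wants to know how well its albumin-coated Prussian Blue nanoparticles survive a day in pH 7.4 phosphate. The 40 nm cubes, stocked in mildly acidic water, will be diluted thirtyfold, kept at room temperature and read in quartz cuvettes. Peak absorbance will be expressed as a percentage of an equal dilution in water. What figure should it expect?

Lost colour, like acid, can have more than one origin. Breakdown is the counterpart of sugar use, and the change of liquid supplies the background, so expect the particles to look too fragile. How much is a matter of their particular chemistry: a sample that is 85% intact will appear about 68% intact.

That is because pH 7.4 shifts the peak from about 706 to 685 nm and lowers it by a fifth within seconds. Acid reverses this, and nothing has decomposed. The laboratory should blank with buffer, read each sample at 685 nm within a minute of mixing into that buffer, and express the next day's reading as a percentage of that one.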